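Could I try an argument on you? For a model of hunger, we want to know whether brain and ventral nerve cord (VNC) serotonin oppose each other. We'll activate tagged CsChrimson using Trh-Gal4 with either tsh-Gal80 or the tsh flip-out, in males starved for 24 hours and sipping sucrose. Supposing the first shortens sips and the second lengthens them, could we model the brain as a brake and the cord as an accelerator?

Your argument needs a single marker to split the cells cleanly in two. Markers are often shared with populations outside their advertised range, and whatever those populations do gets entered under the wrong heading. Chromatin researchers see this when they follow the HUSH silencing complex through one component, MPP8. Because MPP8 also joins other complexes, its signal can move in the opposite direction to HUSH itself.

In your case, the heading "cord" can conceal a few brain neurons that the flip-out retains in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells match known sugar-responsive neurons in location, although their contribution is untested. Opposite signs wouldn't exclude them, because a handful of neurons can act against the larger population they belong to. Both your brake and your accelerator might be in the head.

Stain several flip-out flies for the effector tag and serotonin, and count the cells in those two clusters. If they are present and the behaviour comes out as you suppose, write that joint activation of VNC neurons and a few SEL and PLP neurons prolongs sips in starved males. Keep them as one unit in the model until you test them separately. A selective SEL driver would show whether those cells suffice, but give the cord its own term only if longer sips persist with brain expression demonstrably gone.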